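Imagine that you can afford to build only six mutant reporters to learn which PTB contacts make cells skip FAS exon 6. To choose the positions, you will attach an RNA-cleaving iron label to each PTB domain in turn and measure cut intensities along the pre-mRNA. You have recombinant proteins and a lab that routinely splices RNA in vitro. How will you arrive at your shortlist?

Your shortlist can only include contacts that you can distinguish from background, so begin with the probing mixture. It is tempting to use nothing but protein and RNA, expecting extract to soak up the radicals. Yet PTB produces discrete, specific cuts on this RNA in dilute HeLa nuclear extract. They are said to be clearer, too, though the evidence is slim and the reason unknown.

Make the map both ways, once with purified components and once adding 9% extract, 1 mM ATP and 20 mm creatine phosphate. Use active variants and the same RNA and conjugate concentrations. Each map needs its own mock-conjugated, cysteine-free control. Normalize to invariant bands and divide by that control. Twofold or more is strong, while 1.2- to twofold is weak and should be repeated. Should the patterns differ, check the cuts with binding mutants first.

Even a strong contact can be unnecessary for skipping, which is what your reporters will test. Pick their positions from the extract map if it is reproducibly clearer, and from the purified map if it is not.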